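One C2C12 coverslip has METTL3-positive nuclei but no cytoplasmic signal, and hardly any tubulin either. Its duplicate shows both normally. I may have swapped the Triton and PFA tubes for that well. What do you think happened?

You probably did swap them. Triton before PFA extracts soluble cytoplasmic proteins, including METTL3, and microtubules largely disappear without a stabilising buffer. METTL3 bound within the nucleus can survive and then be fixed.

Compare the two coverslips in phase contrast:

- Faint cell ghosts around distinct nuclei support extraction, either from the swap or from missed fixation.
- Normal-looking cytoplasm points to a staining problem, such as drying or poor antibody coverage, so try restaining for tubulin.

Exclude this coverslip from your localisation analysis, since extracted protein cannot be recovered. Next time, use 4% PFA for 15 minutes, wash in PBS, then add 0.1 to 0.2% Triton for 10 minutes, keeping that tube off the bench until needed. Deliberately reversing the order on a spare coverslip would settle it.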